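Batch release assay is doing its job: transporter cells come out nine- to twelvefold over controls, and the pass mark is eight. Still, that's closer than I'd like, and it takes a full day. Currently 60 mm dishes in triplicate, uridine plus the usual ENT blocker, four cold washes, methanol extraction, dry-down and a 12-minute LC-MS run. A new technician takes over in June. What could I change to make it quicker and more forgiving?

I'd move to 24-well plates, drop the dry-down and shorten the LC run. Those changes save most of the handling, while the choice of blocker and labelled substrate are your best chances of widening the margin.

If your blocker is dipyridamole, try 50 nM NBMPR. With unlabelled uridine, dipyridamole can raise the controls proportionally more than the transporter cells, possibly by trapping the cells' own uridine, whereas nanomolar NBMPR leaves ENT2 open. This may vary with the cells, so compare both blockers and none, each with substrate-free blanks, and choose by the ratio.

Seed about 150,000 to 200,000 cells per well on poly-D-lysine, adjusting to reach near confluence on assay day, and use four to six wells per condition. Keep your uridine concentration, but consider stable-isotope-labelled uridine so that the endogenous pool no longer inflates the controls, and recheck the blocker if you switch. Run one time course and choose a point within the linear range, often one to three minutes, because longer incubations let the controls catch up. Stagger additions by row and stop with three quick, ice-cold washes containing blocker.

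Extract in the plate with about 200 µL of cold 80% acetonitrile containing a differently labelled internal standard, spin, and inject the supernatant onto a short amide HILIC column. A three- to five-minute method is realistic, but check separation from cytidine, whose isotope peak can interfere. If you'd rather keep a reversed-phase column, keep the methanol, dilute the extract five- to tenfold with water and shorten the gradient, provided you have sensitivity to spare. Dissolve the remaining cell layer in sodium hydroxide for protein, so each well supplies its own normalisation.

If the controls stay high, compare them in sodium-free buffer and with fresh blocker. If the small wells prove fiddly or the signal is marginal, 12-well plates are a good compromise.

Before June, run old and new methods together on at least three batches, plus a deliberately poor sample such as transporter cells mixed with controls. The ratio may shift, so the pass mark needs justifying again. Freeze a large reference batch to include in every run, which lets the technician tell a bad assay from a bad batch, and have them do two or three runs alongside you.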